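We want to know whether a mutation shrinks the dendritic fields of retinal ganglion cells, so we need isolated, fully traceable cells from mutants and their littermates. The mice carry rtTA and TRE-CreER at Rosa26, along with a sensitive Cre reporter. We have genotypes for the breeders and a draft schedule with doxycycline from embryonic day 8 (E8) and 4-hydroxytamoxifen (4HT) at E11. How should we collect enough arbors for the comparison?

Consider how a labeled cell arises. Its precursor must have an inducible Tet promoter, make CreER, and then recombine the reporter. Ignoring background, we can write:

Expected labeled cells ≈ M × f × r.

Here M counts the cells that could be labeled, f is the fraction descended from inducible precursors, and r is their recombination probability. Raising 4HT increases r, which cannot exceed one. An idle Tet promoter loses inducibility during development, so an E8 start leaves f near zero, and no dose rescues the product. Epigenetic silencing is the likely cause, although this is inferred.

You must therefore protect f first. Start doxycycline at E2–E4, counting from the plug. Starting at conception permits some recombination without 4HT. Try 1 mg/mL in drinking water through E12, then adjust r by titrating the single E11 injection. Confirm the schedule with doxycycline-only litters and an early-versus-late pilot.

If a fraction p of pilot retinas is traceable and you need N per genotype, collect at least N/p of each across several litters. Then compare dendritic fields.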